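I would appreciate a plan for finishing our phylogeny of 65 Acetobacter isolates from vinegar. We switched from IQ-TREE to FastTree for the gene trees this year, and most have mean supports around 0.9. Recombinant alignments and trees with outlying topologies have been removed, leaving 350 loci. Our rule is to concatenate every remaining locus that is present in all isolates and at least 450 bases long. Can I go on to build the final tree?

Yes, go ahead. Changing to FastTree causes trouble when loci must pass a mean-support cutoff chosen for IQ-TREE, because FastTree's higher values let too many through. You select by presence and length, so those values never enter the decision and there is nothing to recalibrate. Apply your two criteria, concatenate the qualifying alignments, and infer the final tree in IQ-TREE with model selection and several independent searches. Keep the tree with the best likelihood, and report your programs, models, selection rule and number of loci.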